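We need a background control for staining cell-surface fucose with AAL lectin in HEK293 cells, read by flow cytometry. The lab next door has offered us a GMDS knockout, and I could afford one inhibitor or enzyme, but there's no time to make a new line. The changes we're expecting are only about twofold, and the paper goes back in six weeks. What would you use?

Take the GMDS knockout, provided it is in a HEK293 background. It removes de novo GDP-fucose synthesis, so it covers the range of linkages AAL recognises and should give a lower floor than an inhibitor or enzyme.

1. Grow it for about a week in 10% dialysed serum, because it can still salvage fucose from the medium. Treat your comparison cells identically, and borrow its parental line too.
2. Feed a parallel flask 100 µM to 1 mM L-fucose for 48 hours. Restored staining shows that the difference is due to fucose.
3. Preincubate AAL with 100 mM L-fucose for 30 minutes and keep the sugar present during staining. If the knockout stains well above this, it probably retains some fucosylation.
4. Titrate AAL over roughly 0.1 to 5 µg/ml, choosing a concentration that separates parent from knockout without clumping. Stain equal cell numbers on ice, without serum, and gate on live singlets.

For a twofold effect, compare median fluorescence across at least three independent experiments at fixed settings.

If the knockout disappoints or comes from another cell type, spend the money on 2F-peracetyl-fucose and treat your own cells at about 100 µM for three to five days, alongside a DMSO control. Expect some residual signal. I'd skip fucosidases and PNGase F, which strip live cells incompletely.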